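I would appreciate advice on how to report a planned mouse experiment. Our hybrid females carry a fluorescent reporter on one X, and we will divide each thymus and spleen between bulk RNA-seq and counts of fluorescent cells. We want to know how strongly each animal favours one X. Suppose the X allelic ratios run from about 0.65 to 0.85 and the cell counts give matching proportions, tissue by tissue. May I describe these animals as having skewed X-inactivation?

Yes. With that agreement, you can read the ratios in the usual way.

The time to worry is when allelic read counts are your only evidence. A small proportion of public bulk samples from mammals show imbalance on the autosomes along with the X, and their X ratios cannot be taken as cell proportions. This is why one normally fits two autosomes of similar size to the X and puts aside samples in which either has a folded estimate of 0.60 or more.

Your reporter answers the question directly. It shows which X is active cell by cell, in the same tissues, without depending on library preparation, SNP calling or allele counting. Matching counts would therefore establish the skew independently, and your conclusion need not wait for an autosomal screen.

For each tissue, express the fluorescent fraction f as max(f, 1 − f), so that it shares a scale with the folded RNA estimate. Present the two values together, use the reporter to say which X is favoured, and report the tissues as skewed.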